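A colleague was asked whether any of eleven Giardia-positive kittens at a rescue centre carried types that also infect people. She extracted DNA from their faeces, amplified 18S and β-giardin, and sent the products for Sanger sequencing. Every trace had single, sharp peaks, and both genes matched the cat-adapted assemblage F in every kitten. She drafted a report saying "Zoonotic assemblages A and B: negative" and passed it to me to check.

Her sequences establish that F is present, but the word "negative" has to go. A PCR given a mixture may amplify mainly one assemblage and produce a spotless trace. Both of her assays often miss B, so a kitten carrying F and B could give exactly these results.

I would change all eleven entries to "F detected, zoonotic status undetermined". She should then run glutamate dehydrogenase (GDH) on every extract, because it can reveal B that the other two overlook. It often fails to amplify, so assemblage-specific PCRs are a reasonable addition.

Reliable A or B at any locus makes a kitten "yes", even against two F results. She should repeat surprises, since contamination and recombination can also make loci disagree. A kitten becomes "none detected" only after successful testing with assays able to reveal both A and B in mixtures. If those assays fail, it stays undetermined.

The evidence on which assay misses what is limited, and primers differ, so she should try hers on known DNA mixtures. Her final count should be given as a minimum, with the number undetermined beside it.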